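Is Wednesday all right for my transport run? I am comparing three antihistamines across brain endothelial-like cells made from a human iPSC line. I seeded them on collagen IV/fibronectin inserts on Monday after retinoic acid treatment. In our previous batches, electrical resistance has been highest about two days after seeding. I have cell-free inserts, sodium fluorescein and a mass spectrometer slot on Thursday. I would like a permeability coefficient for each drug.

Best answer: Yes, run it on Wednesday.

A two-day schedule causes trouble when the cells are derived from mouse embryonic stem cells through mesoderm. Those need about a week of daily feeding to tighten, so an early assay picks up leakage that makes different drugs look alike. Your cells are human iPSC-derived, and many such models peak at around 48 hours. Your own earlier batches agree. Waiting a week could take you past your best barrier.

Measure resistance before dosing, subtract the blank, multiply by the membrane area and apply your lab's usual acceptance limit. Add each drug to the upper chamber and sample the lower one at several times, accounting for the material you remove. Run fluorescein as a leak marker and treat the cell-free inserts identically.

Calculate Papp = (dQ/dt)/(A × C₀), where dQ/dt is the receiver accumulation rate, A is the area and C₀ is the starting donor concentration. Then remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank. Keep your Thursday slot.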